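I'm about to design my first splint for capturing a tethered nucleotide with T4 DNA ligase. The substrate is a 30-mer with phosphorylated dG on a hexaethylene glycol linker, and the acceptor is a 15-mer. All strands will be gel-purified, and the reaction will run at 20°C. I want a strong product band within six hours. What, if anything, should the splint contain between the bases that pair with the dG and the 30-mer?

Truncated strands often spoil ligations, but gel purification should take care of those.

Your choice matters because it fixes how far away a tethered end must dock. With no room allowed, joining is poor. With too much, the outcome seems to depend on flexibility: a tightly stacked stretch probably holds the docking site beyond range, while a slack one can loop aside.

For you, the range is the linker's usual 19 Å. It's tempting to give it a generous run of adenines, but that would probably leave most of your 30-mer unreacted, and suggest wrongly that dG is hard to capture.

Put in two thymidines. Two bases span nearly the same distance as the linker, and thymidine is much more forgiving of excess length. With tethered dC, two thymidines work best, and six give about fortyfold more product than six adenines. Tethered dG also ligates well across a two-base spacer, although that is known for adenines, so confirm your own yield with a time course on a denaturing gel. Start at 3.3 µM substrate and 4 µM ligase, with 1.25 equivalents each of splint and acceptor, and hold ATP at 33 µM or less.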